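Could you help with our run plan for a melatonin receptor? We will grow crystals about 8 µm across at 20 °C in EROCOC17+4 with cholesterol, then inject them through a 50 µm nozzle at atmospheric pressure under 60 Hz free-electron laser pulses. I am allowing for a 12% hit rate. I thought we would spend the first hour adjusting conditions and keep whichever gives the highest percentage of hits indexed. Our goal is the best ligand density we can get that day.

That percentage could make you reject your most productive condition. A2A receptor microcrystals in your matrix index a smaller share of hits at 4 °C than at 20 °C, yet deliver nearly double the indexed patterns and roughly a third more reflection measurements. This holds for a 75 µm nozzle at 30 Hz. Your protein, nozzle and pulse rate differ, so use that hour to see whether it carries over.

1. Before travelling, establish that both crystals and matrix survive 4 °C.

2. Record brief runs at 20, 4 and again 20 °C from a single fill. Wait for each temperature to stabilize and change nothing else. Rewarm if sharp lipid rings emerge.

3. Remove successive patterns that share an orientation.

4. Count indexed patterns per minute, then compare CC1/2, Rsplit and signal-to-noise over equal collection times.

5. Refill and start again if the warm runs are far apart.

Spend the day at 4 °C if its merged statistics surpass both warm runs by more than the spread between them. Failing that, use 20 °C.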